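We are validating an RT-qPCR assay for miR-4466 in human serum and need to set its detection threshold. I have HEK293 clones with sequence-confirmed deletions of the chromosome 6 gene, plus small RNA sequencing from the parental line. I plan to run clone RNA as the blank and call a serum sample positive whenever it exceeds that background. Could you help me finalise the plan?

Use a synthetic RNA pool lacking miR-4466 as your blank. The sequence also matches transcribed ribosomal repeats, which older genome builds mostly omit and your deletion leaves intact. If they supply mature RNA, your proposed blank contains real target. Your threshold would then be too high, and positive sera could be called negative.

Set the threshold from replicate synthetic blanks, then add known amounts of target to that pool to establish detection. Run the clones as unknowns beside parental cells at equal input. After background correction, the ratio of clone to parental target estimates the share made elsewhere.

To identify possible sources, search a telomere-to-telomere assembly with the mature sequence. Remap your raw reads with multimappers kept and ribosomal filters removed. Strand-specific nascent reads extending beyond the match can distinguish transcribed loci, although transcription alone does not establish mature microRNA production.

Reports on such RNAs vary between laboratories, and whether this one outlasts its annotated gene is unresolved. Your clones may prove negative, but verify that before using them as controls.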